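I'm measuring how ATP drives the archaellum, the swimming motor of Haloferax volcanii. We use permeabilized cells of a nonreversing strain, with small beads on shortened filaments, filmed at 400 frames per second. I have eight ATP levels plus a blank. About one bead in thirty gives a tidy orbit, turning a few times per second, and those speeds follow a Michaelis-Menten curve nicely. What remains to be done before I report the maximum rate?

Reported now, your maximum could be too low, however good the curve looks. Tidy orbits can belong to slower motors, and scaling all speeds down leaves Km unchanged. Evidence is sparse on how much this matters across motors, so test yours.

Recover all single-bead tracks without jumps. Avoid counting their turns by angle, because noisy passages across the center erase revolutions.

Instead, transform x + iy into a two-sided power spectrum, with forward half F and backward half R. Calculate sum(F − R)/sum(F + R) between 5% of the typical speed and 200 Hz. For intermittent motors, keep the longest run above a third of peak speed. The center of a Gaussian fitted to F − R gives each rate.

Admit any bead, however shapeless, that reaches 0.15 overall and 0.2 during its run, with a Gaussian accounting for at least 80% of the difference area. Get stricter until the blank is nearly empty, then average and refit.

Finally, confirm that both estimators agree on tidy orbits, and see whether the newly admitted motors have higher spectral speeds.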